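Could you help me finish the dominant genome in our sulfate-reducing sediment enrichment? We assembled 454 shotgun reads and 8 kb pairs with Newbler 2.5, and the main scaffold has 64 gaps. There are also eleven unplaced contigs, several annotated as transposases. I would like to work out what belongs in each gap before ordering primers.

Newbler pools reads from every copy of a transposase gene into one deep contig, whose tip often continues into just one copy's neighbourhood. Everywhere else, a true overlap stops short of that tip, so demanding complete agreement loses good bridges.

Run BLASTN with the 1,000 bases bordering each gap against all contigs. Inspect correctly oriented local matches above roughly 95% identity, accepting those that reach into the gap despite a mismatching repeat tip. Cut that tip off, keep the flank's version, and write the shared bases once. Pasting contigs together would duplicate them.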